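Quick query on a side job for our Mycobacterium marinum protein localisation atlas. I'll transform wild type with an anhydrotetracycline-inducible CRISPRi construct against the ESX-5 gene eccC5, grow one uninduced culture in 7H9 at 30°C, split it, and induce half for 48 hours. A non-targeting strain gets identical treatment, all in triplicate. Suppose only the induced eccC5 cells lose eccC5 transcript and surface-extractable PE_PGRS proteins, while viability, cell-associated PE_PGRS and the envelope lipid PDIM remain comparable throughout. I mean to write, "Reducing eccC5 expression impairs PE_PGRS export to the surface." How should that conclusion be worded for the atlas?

The claim rests on a protein disappearing from an extract, so I would look for other ways of emptying that extract. The strongest is that the cells have stopped making PE_PGRS proteins, or are simply dying. ESX-5 is normally essential in this organism, which makes sickness a serious candidate after 48 hours of knockdown. However, viability holds and the cell-associated pool remains comparable. That pool need not rise when export stalls, because retained substrates can be degraded and the extractable fraction may be a small share of the total.

An altered envelope could also change what the extraction releases. M. marinum can lose PDIM spontaneously, and that loss affects both permeability and tolerance of ESX-5 defects. This would matter in a comparison of separately propagated clones. Here the induced and uninduced cells come from one split culture, and PDIM was measured and stayed comparable, so a selected lipid mutant is a poor explanation. Effects of anhydrotetracycline or dCas9 itself should appear in the induced non-targeting strain, and they do not.

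That leaves the specificity of the knockdown. CRISPRi can lower cotranscribed genes, and the design does not formally exclude an off-target effect of the guide. Yet a stray target would have to reproduce precisely the defect expected from depleting the ESX-5 ATPase while sparing viability and the cellular substrate pool, which is a considerable coincidence. Polarity would matter for assigning a distinct role to each gene in the locus, but the sentence makes no such comparison. Nor does it claim direct substrate recognition or a complete block.

Keep the sentence as written: "Reducing eccC5 expression impairs PE_PGRS export to the surface." Given those results, I am confident it is a fair conclusion for the atlas, and it needs no further experiment or qualification.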